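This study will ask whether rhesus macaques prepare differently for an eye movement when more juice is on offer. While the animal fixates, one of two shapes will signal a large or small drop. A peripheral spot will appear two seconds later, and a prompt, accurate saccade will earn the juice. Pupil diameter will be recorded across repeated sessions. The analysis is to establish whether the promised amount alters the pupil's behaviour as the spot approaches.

Two outcomes will be computed from each animal's average trace for each session and juice amount. The first is mean diameter over the final 500 ms before the spot, minus the pre-cue mean. The second is the slope of a line fitted from −700 to +300 ms around the spot.

Slope is included because, in human Stroop tasks with similar timing, larger performance-based rewards steepen dilation while the first measure registers nothing. Diameter just after onset, referenced to a pre-target baseline, registers the effect too, so the gain may lie in the timing of the measurement. Pre-target size is said to show anticipatory effects in saccade tasks, and slope has yet to be shown superior in them. Neither outcome therefore takes precedence.

Shapes will be equally bright, and spots identical across amounts. Slopes will be refitted with the window closing at 0 ms, which also excludes the distortion of measured diameter caused by the saccade. An effect that persists will be described as preceding the target.

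We will compare amounts within sessions and publish both outcomes for every animal.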